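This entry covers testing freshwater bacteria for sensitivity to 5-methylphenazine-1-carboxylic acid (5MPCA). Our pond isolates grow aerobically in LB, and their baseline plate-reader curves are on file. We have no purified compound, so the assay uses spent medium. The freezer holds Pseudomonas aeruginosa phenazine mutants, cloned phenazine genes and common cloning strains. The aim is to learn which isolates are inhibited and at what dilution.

1. Choose Escherichia coli K-12 as the producer. This choice matters most. Although PhzS consumes 5MPCA, overnight medium from a Pseudomonas phzS mutant can lack it, so sensitive isolates may appear resistant or respond to something else.

2. Express phzA-G, phzM and phzS frameshifted at nucleotide 998 constitutively on a low- to medium-copy plasmid. Retain this nearly complete gene, because leaving it out is untested. You can also replate a pyocyanin-producing clone and seek a red-haloed colony. Sequence and retransform the plasmid to establish that it carries the trait.

3. Include empty-vector, phzA-G-only and intact-pathway strains. These reveal effects of the host, the precursor and pyocyanin.

4. Shake all cultures overnight in LB at 30 °C. Maintain selection wherever the isolates tolerate it, since yield otherwise drops, and equalize antibiotic carryover.

5. Spin for five minutes at 7,000 × g and filter at 0.22 µm to remove producer cells.

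6. Mix a sample 1:1 with methanol for positive-mode LC-MS. Search within 10 ppm of m/z 239.0815 for 5MPCA and 211.0866 for pyocyanin. Controls should contain no 5MPCA. Redness is insufficient evidence because other compounds contribute. The evidence against Pseudomonas is narrow and other laboratories report mixed outcomes, so check our mutant too.

7. Immediately before the assay, bring every filtrate, including controls, to 5 mM dithiothreitol, because reduction strengthens activity. For each new isolate, titrate the reductant and test it alone.

8. Run twofold dilutions from undiluted filtrate, since inhibition may need half strength or more. Aerate well, because activity requires oxygen. Compare equal dilutions of control filtrate to allow for nutrient depletion.

9. Report sensitivity to 5MPCA together with pyorubin, its spontaneous red derivatives, because the filtrate contains both.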